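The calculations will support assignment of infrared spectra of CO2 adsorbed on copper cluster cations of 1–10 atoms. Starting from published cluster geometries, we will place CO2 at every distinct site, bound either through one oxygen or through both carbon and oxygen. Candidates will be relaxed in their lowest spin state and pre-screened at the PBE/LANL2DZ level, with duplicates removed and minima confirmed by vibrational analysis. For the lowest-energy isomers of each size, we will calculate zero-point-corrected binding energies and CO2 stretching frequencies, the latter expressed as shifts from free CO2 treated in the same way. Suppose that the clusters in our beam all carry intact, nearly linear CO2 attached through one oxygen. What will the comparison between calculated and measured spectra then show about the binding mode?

PBE with a small basis can misorder isomers of similar energy, and it tends to favour charge transfer into bent CO2. This could affect which copper site or cluster geometry we rank first. To change the assigned binding mode, however, the error would have to make the two modes spectroscopically similar, and they are far apart. Nearly linear CO2 bound through one oxygen keeps its antisymmetric stretch close to the free value of 2349 cm⁻¹, typically shifted upward by roughly 10–40 cm⁻¹. Binding through carbon and oxygen bends the molecule and lowers that stretch by several hundred wavenumbers, far more than the likely error in a calculated shift. Both modes are among our candidates, so even a wrongly favoured bent isomer would simply fail to match.

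The measured spectra will therefore agree with the small shifts calculated for the oxygen-bound structures and lack the strongly red-shifted bands of bent CO2. We will assign intact, end-on binding at every size, although several attachment sites may fit equally well.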